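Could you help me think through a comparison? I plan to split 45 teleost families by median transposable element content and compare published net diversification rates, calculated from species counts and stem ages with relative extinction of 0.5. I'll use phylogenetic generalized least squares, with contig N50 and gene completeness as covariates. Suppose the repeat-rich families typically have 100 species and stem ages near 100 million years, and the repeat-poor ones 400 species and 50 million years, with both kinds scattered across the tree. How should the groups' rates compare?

The stem-age estimator is r = ln[n(1 − ε) + ε]/t. With ε = 0.5, a typical repeat-rich family gives ln(50.5)/100, or about 0.039 per million years. A typical repeat-poor family gives ln(200.5)/50, or about 0.106.

Since ε is assumed, it is worth seeing whether that choice drives the contrast. At ε = 0, the rates are about 0.046 and 0.120, and at ε = 0.9 they are about 0.024 and 0.074. The ratio only moves between 2.6 and 3.1. Even assigning no extinction to the repeat-rich families and 0.9 to the repeat-poor ones preserves the order. Four times the species in half the time is too large a gap for this assumption to explain.

With both kinds scattered across the tree, phylogenetic correction should leave the contrast largely intact, though its significance will depend on the spread among families. Expect the repeat-poor families to have net diversification rates about 2.7 times as high, roughly 0.11 versus 0.04 per million years.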